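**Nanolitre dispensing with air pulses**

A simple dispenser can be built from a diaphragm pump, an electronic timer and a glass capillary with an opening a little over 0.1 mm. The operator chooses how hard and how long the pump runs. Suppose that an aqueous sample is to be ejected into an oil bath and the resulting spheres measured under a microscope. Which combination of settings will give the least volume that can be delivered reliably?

Pressure and duration must be chosen together. Although a gentler push would seem to dispense less, it must last longer to eject stably, and the least reliable volume is then about twice as large. The smallest drops, near 25 nL, come from maximum pressure applied for no more than 10 ms.

Calibration therefore begins at full drive and 10 ms. Replicate drops are imaged with a scale, and the diameter d of each intact sphere gives its volume, V = πd³/6. Duration is varied at constant pressure to locate both ends of the stable range. The series is then repeated at reduced pressure, since the quoted values are established for only one pump design and tip size.

Volume is fitted against duration within each stable range. Lower pressure gives a tighter fit and is serviceable for larger doses, but individual shots still have a standard deviation of about 15%. The selected setting is confirmed on new drops, with recalibration after any change of needle, fluid or pressure.

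Where full drive produces the smaller stable drop, use its shortest stable pulse. Otherwise, choose the setting that reaches the dose with less scatter.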